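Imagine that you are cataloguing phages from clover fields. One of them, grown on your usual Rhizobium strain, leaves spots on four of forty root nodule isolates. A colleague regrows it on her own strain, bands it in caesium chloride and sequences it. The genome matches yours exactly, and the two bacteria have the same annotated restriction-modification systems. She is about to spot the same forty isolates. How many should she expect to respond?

Most of you said four. It could be four, but it could be twelve, or even approach thirty. The bacterium that last made a phage can change its spot range severalfold. We suspect DNA methylation, though that is unproven. Ordinary sequencing misses it, gradients leave it in place, and gene lists don't reveal enzyme activity, so her checks cannot narrow your forecast. Give a wide interval, unless other phages grown on both strains show the likely shift. Then spot both stocks together, at equal titre, in triplicate, and compare which isolates respond.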